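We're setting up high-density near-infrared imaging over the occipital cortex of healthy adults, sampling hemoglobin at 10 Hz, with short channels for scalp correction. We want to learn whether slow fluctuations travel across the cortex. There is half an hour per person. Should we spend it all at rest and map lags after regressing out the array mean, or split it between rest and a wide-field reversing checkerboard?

Consider what stands between the event you care about and your detector: a response that takes seconds to develop. When such responses run at different speeds in different places, one simultaneous push produces staggered peaks, and these look like movement.

Here the responders are the vessels under each channel. A slow patch would seem to lie downstream of a quick one, and you could report a wave although nothing had crossed the cortex. Sampling faster would only measure that stagger more precisely.

In resting BOLD, lags between cortical regions most likely owe more to local hemodynamic response timing than to the arrival of something in the blood. Synchronous stimulation can give a similar map, and so can individual network signals, which is why subtracting a global signal cannot be expected to clear it. Findings differ between labs, and for your optical measurements this is a suspicion to test.

So split the session. Present the checkerboard for 6 seconds on and 24 seconds off, and map lags against the activated region's mean. Map resting lags at 0.01–0.1 Hz against the array mean, using the same hemoglobin species. Center both maps, correlate them over shared channels, and test the Fisher-transformed correlations across participants. If they agree, the pattern needs no traveling trigger, and you should correct for each channel's response timing before claiming propagation.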